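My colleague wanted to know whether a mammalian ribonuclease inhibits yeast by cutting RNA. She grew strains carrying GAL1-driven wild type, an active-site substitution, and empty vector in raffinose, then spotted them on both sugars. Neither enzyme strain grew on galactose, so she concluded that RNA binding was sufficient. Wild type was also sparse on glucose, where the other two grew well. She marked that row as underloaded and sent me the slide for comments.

These plates arise from two doses of enzyme: a small one that slips through repression on glucose, and an enormous one on galactose. A potent nuclease may inhibit at the small dose, while a mutant with trace activity may inhibit at the enormous one. Her galactose result thus cannot establish that binding is sufficient. The row she called underloaded may be her best evidence that cleavage matters.

I recommended retransforming and growing several isolates in selective glucose, as raffinose can favor suppressors. She should match cultures at OD600 1.0, dilute fivefold, and spot 4 µL on each medium for three to five days at 30°C. If wild type consistently trails the mutant and vector on glucose, that comparison should lead the slide, with k lost spots reported as approximately 5^k-fold inhibition.

She also needs to detect the mutant protein after a short galactose pulse. My explanation is borrowed from limited observations on other enzymes, and binding might still contribute at high expression. A second active-site change that rescues galactose growth without lowering protein abundance would point to residual cutting.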